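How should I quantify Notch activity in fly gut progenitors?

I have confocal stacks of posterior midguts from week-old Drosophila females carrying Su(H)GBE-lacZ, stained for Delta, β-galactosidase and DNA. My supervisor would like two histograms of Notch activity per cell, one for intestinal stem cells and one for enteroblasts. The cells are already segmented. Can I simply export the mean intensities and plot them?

Best answer: Your stem cell histogram would mostly show noise. These cells have low Notch activity that Su(H)GBE-lacZ misses, and longer exposures are unlikely to help. Repeat the staining with E(spl)mβ-lacZ, which generally labels stem cells faintly and enteroblasts far more strongly. Tell them apart by Delta, since both express lacZ. From each cell's mean, subtract the median of matching reporter-free cells, then plot without thresholding. Include adult-restricted Notch RNAi to confirm that the faint signal disappears. The reporter's linearity is unestablished, so avoid quoting an activity ratio.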